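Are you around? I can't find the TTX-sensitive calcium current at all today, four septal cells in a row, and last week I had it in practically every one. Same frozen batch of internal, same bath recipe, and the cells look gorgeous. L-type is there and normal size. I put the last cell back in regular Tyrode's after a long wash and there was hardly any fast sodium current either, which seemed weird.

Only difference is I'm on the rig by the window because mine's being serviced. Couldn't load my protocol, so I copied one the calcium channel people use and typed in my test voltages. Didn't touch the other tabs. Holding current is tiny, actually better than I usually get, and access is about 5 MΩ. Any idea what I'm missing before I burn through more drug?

Check the holding potential in that copied protocol. Calcium channel people often hold at −40 or −50 mV, or add a prepulse or ramp to there, specifically to inactivate sodium channels. That would remove both your TTX-sensitive calcium current and the fast sodium current in Tyrode's while leaving L-type normal. It could explain the tiny holding current too, since you'd be driving less leak.

Go through the tabs you didn't touch and set the holding level to your usual value, or −100 mV. Remove any conditioning step or train, then preview the whole waveform. Check the amplifier's own holding command as well, since it can add to the software's. If the steps are defined relative to holding, your test voltages will need correcting afterward. Look at the leak subtraction settings and sweep interval while you're there, allowing two to five seconds between sweeps.

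You can confirm this without any drug. In Tyrode's, step to −30 mV with the protocol as it stands, then hold at −100 mV for 30 seconds and repeat without any prepulse. A huge sodium current should appear. Wash thoroughly into your sodium-free bath, look for the small transient around −50 to −30 mV, and only use TTX once it's there and stable.

If the cell really is at −100 mV and sodium current is still missing, suspect blocker left in that rig's tubing or chamber, including your own TTX from today. Try fresh cells in a clean dish with fresh Tyrode's, bypassing the perfusion. If the current returns, replace the lines and rinse the chamber. If it doesn't, use a model cell to check that the rig delivers the voltage you're asking for.

Save the corrected protocol under your own name, and check the holding level in today's files before counting those four cells as negatives.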